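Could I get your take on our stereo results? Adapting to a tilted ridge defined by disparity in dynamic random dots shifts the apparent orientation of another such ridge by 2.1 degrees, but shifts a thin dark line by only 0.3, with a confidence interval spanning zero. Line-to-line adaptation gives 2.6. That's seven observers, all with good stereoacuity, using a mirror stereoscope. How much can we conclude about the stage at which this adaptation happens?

You can reasonably conclude that the ridge aftereffect arises at or after binocular combination, provided neither eye's image reveals the ridge. Weak transfer, despite both adaptors working well on their own tests, could mean that it depends on mechanisms that contribute little to judging your line, but that needs more controls.

That doesn't identify a cortical area or show that one stage follows the other. V1 already has disparity-selective cells. Selectivity for relative disparity and disparity edges is clearer in V2 and beyond, so an extrastriate site is plausible, but parallel populations within one area could give the same results.

Nor have you shown zero transfer. Your estimate is about 14% of the ridge effect, and the interval may allow considerably more. Report its upper limit, and test the within-observer difference between 2.1 and 0.3 directly.

The main alternative is stimulus mismatch. A thin line and a broad ridge differ in spatial scale, and possibly depth, and tilt aftereffects weaken when scales differ. A sharp line may also simply be harder to bias. I'd next use a blurred luminance bar matched to the ridge in width, position and depth, lowering its contrast until orientation discrimination is similar. Run all four adaptor and test pairings, including the missing luminance-to-ridge direction.

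If your line was on a blank field, the background also changed, but only in the transfer condition. That can weaken tilt aftereffects even at equal mean luminance. Whether it matters for stereograms is uncertain, so test the bar both on gray and on the same dynamic dots with no ridge, each against its own unadapted baseline.

If transfer appears with matching, a shared orientation mechanism becomes likely. If it stays weak both ways with bar and background matched, separate cue-specific populations are the better account. If luminance adapts the ridge but not the reverse, that would fit luminance signals feeding a later shared stage, though it wouldn't prove it.

For now, I'd write that the aftereffect is cyclopean and shows little transfer to a thin luminance line on the background you used.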